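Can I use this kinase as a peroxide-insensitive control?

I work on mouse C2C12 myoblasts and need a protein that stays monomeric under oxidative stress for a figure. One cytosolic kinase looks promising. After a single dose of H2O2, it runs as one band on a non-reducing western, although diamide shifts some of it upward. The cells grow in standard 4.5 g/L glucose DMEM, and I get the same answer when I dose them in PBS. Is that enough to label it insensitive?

A shifted band appears only when disulfides form fast enough to accumulate against the cell's thioredoxin and glutathione systems. Both run on NADPH, which glucose helps supply, so your growth medium could be hiding a responsive kinase. Dosing in PBS removes scavengers outside the cells, but cannot be relied on to undo their culture history.

Grow some myoblasts in 1 g/L glucose DMEM and add the peroxide in that medium as well. Try overnight and several days of adaptation, keeping them subconfluent. Run your present medium alongside, with untreated and diamide controls for both, and harvest early. Before lysis, apply 100 mM N-ethylmaleimide in PBS for five minutes at 37°C, and put 100 mM iodoacetamide in the lysis buffer. Immunoprecipitate the kinase and run it with and without reductant. If peroxide now induces reducible upper bands, choose another control.

Glucose can make nearly an all-or-nothing difference for tagged p53 in HEK293T cells, but that evidence is narrow and the mechanism is inferred. Some proteins oxidize readily in high glucose. Only the comparison will settle your case.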